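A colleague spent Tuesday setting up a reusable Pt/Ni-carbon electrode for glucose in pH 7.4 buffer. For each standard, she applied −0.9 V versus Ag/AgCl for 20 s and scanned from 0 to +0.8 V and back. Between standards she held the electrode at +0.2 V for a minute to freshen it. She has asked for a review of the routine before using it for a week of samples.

Change the +0.2 V hold to −0.2 V for 60 s, applied unstirred after each scan and before replacing the solution. Cleaning must suit nickel, which oxidizes the glucose while platinum mainly provides hydroxide. Holds at 0 to +0.2 V aggravate signal loss, plausibly by keeping gluconate on oxidized nickel, so later samples would read low. Simply dropping the hold will not do, because the −0.9 V pulse does not stop the decline. These settings are provisional, so she should compare nearby potentials by watching raw currents over repeats of her top standard.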